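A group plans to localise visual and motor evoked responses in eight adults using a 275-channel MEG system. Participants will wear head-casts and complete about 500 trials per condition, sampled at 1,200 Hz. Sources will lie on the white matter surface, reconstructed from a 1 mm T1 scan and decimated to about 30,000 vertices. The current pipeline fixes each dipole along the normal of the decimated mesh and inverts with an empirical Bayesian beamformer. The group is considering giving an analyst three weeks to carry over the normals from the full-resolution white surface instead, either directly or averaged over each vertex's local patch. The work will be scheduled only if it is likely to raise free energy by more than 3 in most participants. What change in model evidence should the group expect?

The case for the work is that decimation distorts orientation, so the original normals should give better lead fields. But what matters is the direction of net current in the active cortex, which a finer mesh need not estimate better.

Decimation has two opposing effects. It loses real curvature, but its larger triangles also span small segmentation errors. Full-resolution triangles are about the size of your voxels, so a 0.2 mm error across a 1 mm edge tilts it by arctan(0.2), about 11 degrees. Across a 2.5 mm edge, the tilt is arctan(0.08), about 5 degrees. Evoked fields also sum over several millimetres or more, so even accurate fine detail may misrepresent the net current. Copying normals directly could therefore lower the evidence.

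Patch averaging suppresses that noise, but the area-weighted normal of a patch is fixed by its boundary, which your coarse triangles already approximate. It should largely recover what you have. Gains would be likelier if triangles cut across whole folds, but at 30,000 vertices serious distortion should be confined to tight bends. Neither option corrects any departure of cortical columns from the white surface normal.

Could your data quality make a small improvement count? Head-casts and 500 trials do make free energy sensitive to small lead field changes, and the beamformer can only partly compensate by reweighting neighbouring vertices. Differences well beyond 3 are therefore plausible. However, that sensitivity magnifies losses as well as gains, and your criterion requires a consistent direction.

I would expect no dependable increase: direct transfer is likely to be neutral or worse on average, and patch averaging closer to your current model, with signs varying between participants. I would not schedule the three weeks. I am about 65 percent confident that neither option would meet your criterion, the main uncertainty being how well your decimation preserves tight folds.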